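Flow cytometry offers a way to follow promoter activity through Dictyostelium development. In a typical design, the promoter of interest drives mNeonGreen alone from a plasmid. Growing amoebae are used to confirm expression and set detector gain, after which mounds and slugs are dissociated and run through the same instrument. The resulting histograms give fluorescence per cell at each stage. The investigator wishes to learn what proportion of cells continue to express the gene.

Build this reporter with Achilles, which can be read with the 488 nm laser and GFP channel. A cytometer registers only protein that still fluoresces, and mNeonGreen bearing an unblocked C-terminus may lose the bulk of its signal by the slug stage even while the promoter remains active. Cells would slip into the negative gate and be wrongly scored as having shut the gene off. Where a protein fusion is wanted, an alternative is to place mNeonGreen first, followed by a linker and a partner that tolerates this arrangement.

The effect has not appeared consistently in all laboratories and should be assessed locally. Express each fluorophore from the same broadly active promoter, such as coaA, in the same vector. View intact slugs under a microscope, then run growing and dissociated slug cells at constant gain. Include all live single cells, since gating on positives hides the loss. Subtract the autofluorescence of stage-matched unlabeled cells and divide the slug median by the growth median. A much smaller quotient for mNeonGreen than for Achilles indicates a reporter artifact.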